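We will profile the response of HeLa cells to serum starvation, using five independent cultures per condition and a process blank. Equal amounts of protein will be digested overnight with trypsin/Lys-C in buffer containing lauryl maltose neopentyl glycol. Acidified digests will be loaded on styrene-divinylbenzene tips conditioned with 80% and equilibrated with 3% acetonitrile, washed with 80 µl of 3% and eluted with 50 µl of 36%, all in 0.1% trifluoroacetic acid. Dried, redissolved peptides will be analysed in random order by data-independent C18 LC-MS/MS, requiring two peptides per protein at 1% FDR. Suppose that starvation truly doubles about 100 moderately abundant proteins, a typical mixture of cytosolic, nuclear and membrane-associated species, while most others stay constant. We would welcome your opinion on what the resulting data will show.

Let's ask what this cleanup relies on. Reversed-phase tips suit ordinary tryptic peptides, which bind in weak acidic solvent and mostly release by roughly 30 to 35% acetonitrile. Our HeLa digest is just that kind of material.

Could stopping at 36% hide responding proteins? We will leave some very hydrophobic peptides behind, but a protein disappears only if fewer than two detectable peptides remain. Moderately abundant proteins usually offer many, and even membrane-associated ones supply them from soluble regions. A consistent fractional loss also cancels between conditions.

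Could the detergent interfere? It is mild enough to permit digestion, and its two alkyl chains should keep it largely on the tip at 36%, so the gentle elution helps us.

Does equal protein loading distort the changes? If our 100 proteins make up roughly 1 to 2% of total mass, doubling them shifts everything else by only about that much.

We should therefore see most of the 100 quantified and raised close to twofold, near a log2 change of one, against a background centred near zero. A few small or very hydrophobic proteins may be missed, and interference may slightly compress some ratios, but we should recover the response across all three compartments.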